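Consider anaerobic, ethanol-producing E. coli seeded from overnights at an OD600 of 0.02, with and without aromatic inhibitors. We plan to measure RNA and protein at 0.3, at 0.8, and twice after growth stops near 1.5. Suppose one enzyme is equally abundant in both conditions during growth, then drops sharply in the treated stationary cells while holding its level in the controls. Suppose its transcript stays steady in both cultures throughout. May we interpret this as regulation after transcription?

There is a setting in which you should resist that reading. One or two doublings after inoculation, a quarter to a half of the biomass still comes from the starter. Messages are replaced in minutes, whereas most proteins remain until diluted. Some inhibitor-induced transcripts then show almost no matching protein difference, and the odds are that the untreated cells came in with those proteins. That situation calls for a later sample and a look at both inocula.

But notice when our difference appears. Even the first sample follows fifteenfold growth, and by stationary phase the inoculum accounts for little more than one percent of the biomass. The enzyme also matches between conditions before it falls in one of them. Leftovers from the starter cannot open that new gap.

Could the protein be catching up with its message? The message has not moved, so there is nothing to catch up with. Could ratio compression be responsible? Compression makes differences look smaller, and we are looking at a large one.

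We therefore proceed in the ordinary way. First, calculate treated-to-untreated log ratios for RNA and protein at each time. Second, check that the drop holds across biological replicates and, if we use mass spectrometry, across several peptides. Third, inspect the abundances and normalization to confirm that the treated cells really lose the enzyme. Fourth, test whether the protein ratio changes between growth and stationary phase while the RNA ratio stays put.

These measurements do not identify the molecular step. Cells that have stopped growing dilute very little, so a sharp fall points toward protein removal, perhaps together with reduced translation. Following the enzyme's decay after blocking protein synthesis would be a sensible next experiment.

With the routine checks passed, we report a post-transcriptional decrease in treated stationary cells and go on to measure turnover, leaving the precultures as they are.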